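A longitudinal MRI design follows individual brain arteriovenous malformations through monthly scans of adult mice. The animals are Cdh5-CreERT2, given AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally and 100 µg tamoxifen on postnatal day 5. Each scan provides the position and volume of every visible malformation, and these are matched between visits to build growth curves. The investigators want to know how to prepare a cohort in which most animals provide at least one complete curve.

Suppose each of D injected genome copies has a tiny, independent probability p of reaching an endothelial cell, being activated and founding a lesion. The count per brain is then approximately Poisson, with mean λ = pD. This holds whichever instrument does the counting.

For this vector, age and mouse line, p is roughly 1/(1.6×10⁷). Solving for dose gives D ≈ λ × 1.6×10⁷.

Tracking requires a few well-separated lesions in long-lived animals. Setting λ near two gives D ≈ 3×10⁷ copies per pup, which is compatible with adult survival. Substituting 1×10⁹, a small dose by gene-delivery standards, gives λ near 60, with crowded scans and early deaths. Those standards mislead because they aim to transduce many cells.

A brain contains at least one lesion with probability 1 − exp(−λ), about 85% here. Enrolment must therefore be at least the required number of animals divided by (0.85 × survival fraction).

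Linearity is an assumption with little data behind it. Estimate p for your lot by piloting 1×10⁷, 3×10⁷ and 1×10⁸ copies, and check MRI counts against whole-brain histology, since scans may miss small lesions.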